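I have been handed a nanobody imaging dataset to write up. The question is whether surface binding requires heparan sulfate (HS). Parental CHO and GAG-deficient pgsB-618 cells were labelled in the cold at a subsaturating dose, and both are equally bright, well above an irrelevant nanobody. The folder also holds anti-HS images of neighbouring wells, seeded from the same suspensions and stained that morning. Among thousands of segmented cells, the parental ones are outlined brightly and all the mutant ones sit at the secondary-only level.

Equal brightness arises when a ligand does not need HS, or when HS-producing cells have overgrown the mutant culture, as can happen even at early passage. Overgrowth would have shown up as stained cells in those neighbouring wells. There were none on the day of the assay, and the parent stained properly, so my control holds and subcloning would add nothing. I will subtract background, compare the lines as usual, and report that binding is HS-independent under these conditions. I will make no claim about other glycans.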